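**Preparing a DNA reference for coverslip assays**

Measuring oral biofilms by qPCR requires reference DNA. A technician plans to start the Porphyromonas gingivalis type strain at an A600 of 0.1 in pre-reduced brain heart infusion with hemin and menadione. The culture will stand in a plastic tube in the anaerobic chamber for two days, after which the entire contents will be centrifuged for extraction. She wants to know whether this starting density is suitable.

The usual broth inoculum is appropriate. Dense seeding becomes a concern when P. gingivalis must build a single-species biofilm that stays on a plastic coverslip through days of feeding and a rinse. Here the whole culture is pelleted, so recovery does not depend on attachment, and a generous inoculum helps this slow anaerobe get started. Calculate the stock volume as 0.1 times the final volume, divided by the stock A600. Incubate as planned, confirm that turbidity has risen and the culture is pure, and extract DNA from the pellet.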